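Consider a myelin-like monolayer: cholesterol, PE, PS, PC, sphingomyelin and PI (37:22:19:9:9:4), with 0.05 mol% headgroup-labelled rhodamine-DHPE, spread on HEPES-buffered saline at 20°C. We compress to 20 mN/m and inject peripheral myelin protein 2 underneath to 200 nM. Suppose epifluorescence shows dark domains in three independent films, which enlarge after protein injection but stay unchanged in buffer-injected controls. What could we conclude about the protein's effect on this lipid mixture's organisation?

Let's follow a lipid through the experiment. After spreading and compression, it settles among ordered, cholesterol-rich neighbours or in a looser phase that rhodamine-DHPE prefers. Could that bulky label distort things? Only one molecule in 2,000 carries it. It might nudge a phase boundary, but we would need exceptional sensitivity for it to drive the response, and it is equally present in the unchanged controls.

Next our lipid waits under air, where oxidation can alter domains, and feels the injection disturb the subphase. The buffer controls experience both, so over matched times these effects are too small to explain the growth.

Then the positively charged protein arrives, binds PS and PI, and may partly insert. Our lipid gains new neighbours and, at fixed area, may feel a higher pressure. Those are routes by which the protein acts, and the pressure trace would help distinguish them.

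We can conclude that P2 changes this monolayer's lateral organisation, enlarging probe-excluding domains under these conditions, and very probably does so without the label too. That is consistent with growth or merging of ordered regions, which total dark area would help separate, although darkness alone does not reveal their composition or where the protein sits.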